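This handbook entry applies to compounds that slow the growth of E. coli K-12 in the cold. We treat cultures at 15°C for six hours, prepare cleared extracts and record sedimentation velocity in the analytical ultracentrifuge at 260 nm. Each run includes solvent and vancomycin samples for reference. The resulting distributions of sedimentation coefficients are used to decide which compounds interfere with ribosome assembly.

1. Inspect the vancomycin distribution first. Although this drug targets the wall, about one cold doubling in it can yield material near 40S, where real 50S precursors run. A precise sedimentation coefficient therefore cannot establish a particle's origin. The evidence is limited, and lysis is only the suspected cause.

2. Measure the doubling time, then harvest all cultures at roughly 1%, 15% and 100% of it, logging turbidity and released RNA. If cells lyse or vancomycin adds a species, use earlier harvests, because late arrivals may be damage.

3. Give parallel cultures [14C]-uridine with the drug and run sucrose gradients. Absorbance mostly reports old ribosomes and can miss early precursors.

4. Test those fractions for unprocessed rRNA and assembly factors such as DeaD. Missing proteins alone could mean degradation.

5. Wash, chase with 1000-fold excess unlabeled uridine for three hours, and compare with a solvent chase. Productive precursors pass their label to mature particles.

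6. Include chloramphenicol and assay translation, since a shortage of ribosomal proteins stalls assembly indirectly.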